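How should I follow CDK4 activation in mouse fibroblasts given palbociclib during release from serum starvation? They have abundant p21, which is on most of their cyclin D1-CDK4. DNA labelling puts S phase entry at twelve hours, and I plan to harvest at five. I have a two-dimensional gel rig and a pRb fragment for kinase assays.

Best answer: People will worry about comparing different cell-cycle phases, but at five hours both cultures will still be in G1.

Think instead about reaching the kinase through its companions. A drug can rearrange those associations, so what travels together in controls may separate in treated cells. Any reversibly bound drug is also liable to disappear in the washes.

Your cyclin D1 and p21 pools overlap now, but sampling just cyclin D1 could later hide a real response. In human colon carcinoma cells, a palbociclib dose that lowers pRb phosphorylation spares T172 phosphorylation and activity on cyclin D1 beads. The decrease shows on p21 beads, probably because active complexes are left without p21.

Mouse cells may differ, so test it. Titrate around 250 nM using phospho-pRb over total pRb in whole lysate. Then run cyclin D1, cyclin D3 and p21 precipitations from one extract, measuring recovered CDK4, its activity and its most acidic, T172-phosphorylated spot. If only the p21 sample declines while cellular phospho-pRb is down, keep that dose.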